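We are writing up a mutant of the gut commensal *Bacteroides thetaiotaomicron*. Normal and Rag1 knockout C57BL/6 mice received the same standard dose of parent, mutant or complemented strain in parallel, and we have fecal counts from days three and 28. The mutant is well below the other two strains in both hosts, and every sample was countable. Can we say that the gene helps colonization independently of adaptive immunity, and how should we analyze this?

Reusing a standard dose can mislead when a mutant matches its parent in immunodeficient mice, because a permissive host may have let a weak strain catch up. Your mutant remains well below its parent in the knockouts. The dose already reveals the defect, so you can proceed with the ordinary analysis and need no titration.

1. Convert each animal's count to log10 colony-forming units per gram. Plot the individual values by strain, host and day, and mark the detection limit.

2. For each host and day, take the parent's mean log10 value minus the mutant's, with a confidence interval. Raising ten to this difference gives the ratio of geometric means. Account for shared cages, since cage mates exchange gut bacteria.

3. Test the difference within the knockouts. This comparison carries your claim, because those animals lack mature B and T cells.

4. Show the complemented strain alongside the others. Its recovery supports attributing the defect to this gene.

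5. Fit strain, host and their interaction to the day 28 parent and mutant values. Because both hosts received the same dose, the interaction estimates how much adaptive immunity changes the gap at that dose. Give its interval, as a nonsignificant result does not establish that immunity contributes nothing.

6. Examine day three in the normal mice. A deficit already present then supports a problem that begins before adaptive responses. If you saved late sera, antibody measurements can add context, although your counts already show that the mutant became established.

If the statistics bear out the pattern, write that the gene promotes colonization even in the absence of adaptive immunity, and state the dose. Leave open whether it acts through nutrition, attachment or tolerance of innate defenses, and whether it also helps against adaptive responses.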